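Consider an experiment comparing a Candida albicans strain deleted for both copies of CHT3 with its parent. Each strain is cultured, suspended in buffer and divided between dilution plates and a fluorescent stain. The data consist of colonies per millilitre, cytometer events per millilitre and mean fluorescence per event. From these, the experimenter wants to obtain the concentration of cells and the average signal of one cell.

Grow both strains at 30°C on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar, w/v) for 24 hours, restreak for 14 hours, and wash the cells straight into PBS. This follows from what is being counted.

Let N cells be distributed among P particles, so that m = N/P. Each particle gives one event or at most one colony, making the observed count about N/m. If each cell emits a signal f, the average event emits about mf. The measured fluorescence ratio is therefore the true ratio multiplied by m(mutant)/m(parent).

That factor cancels only when both strains separate equally well. In YPD broth, at 30°C or 37°C, the mutant stays joined at its septa, even in stationary phase. Sonication may fail to lower m, and discarding clusters may select atypical cells. The remaining option is to lower m during growth, and on Winge agar the defect is not evident.

Because that observation is only qualitative, score a few hundred particles per strain microscopically and confirm that m matches. Since f can also depend on growth, report the medium and phase.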